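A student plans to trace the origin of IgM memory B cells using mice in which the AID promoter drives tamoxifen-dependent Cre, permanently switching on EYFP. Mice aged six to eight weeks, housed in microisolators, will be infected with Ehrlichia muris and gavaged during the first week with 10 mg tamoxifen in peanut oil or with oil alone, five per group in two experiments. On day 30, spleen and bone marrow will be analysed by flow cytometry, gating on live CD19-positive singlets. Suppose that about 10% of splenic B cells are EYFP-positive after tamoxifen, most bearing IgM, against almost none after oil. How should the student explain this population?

I first wonder whether these cells have anything to do with the infection. The oil group excludes tamoxifen-independent recombination, but tamoxifen will also label cells expressing AID in response to gut flora or other antigens. That background would need to reach several percent of splenic B cells to change my reading. In young, cleanly housed mice given a brief pulse, I would expect roughly 1% or less, since most splenic B cells are naive. Uninfected mice given tamoxifen would measure this, but it is unlikely to explain 10%.

Next I consider where this reporter is conventionally used, in immunisations that produce strong germinal centres. Reading EYFP as germinal centre ancestry relies on most AID expression occurring there. E. muris instead drives a large extrafollicular response and suppresses splenic germinal centres. The label still records AID expression, but it does not establish location, mutation or switching.

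I would explain the population as mainly infection-activated B cells that expressed AID during the early tamoxifen window, together with their descendants, most of which remained unswitched. Their persistence to day 30 fits early-generated IgM memory, plausibly of extrafollicular origin. CD138 staining would separate out any plasmablasts, while antigen binding and recall would establish specificity and memory function.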